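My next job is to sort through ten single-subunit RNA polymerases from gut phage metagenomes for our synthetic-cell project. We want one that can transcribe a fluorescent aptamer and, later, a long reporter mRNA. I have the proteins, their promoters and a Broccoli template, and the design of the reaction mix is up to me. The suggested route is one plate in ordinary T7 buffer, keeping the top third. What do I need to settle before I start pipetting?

My main concern is that T7 buffer commits me to pH 7.5, although nothing in the project does. Some mined T7 and SP6 relatives give around two to six times more aptamer fluorescence at 6.5. I don't know whether any of my ten behave that way, but one plate at 7.5 would understate any that do.

Could I compromise at 7? No, most of the gain is gone there. I need 6.5 itself alongside 7.5, and a buffer that holds both, so I won't depend on Tris.

I'll use the 240-nucleotide Broccoli transcript with 10 µM DFHBI-1T, give it 4 hours at 37 °C, and include T7. Each enzyme gets credit for its brighter condition before I cut anything.

The mRNA needs its own test, because a strong glow can coexist with long transcripts that are mostly incomplete or broken. I'll transcribe it at measured 6.5 and 7.5 in one buffer and compare full-length bands from equal volumes on a denaturing gel. T7 keeps the mRNA job until one of my shortlist makes as much intact product.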